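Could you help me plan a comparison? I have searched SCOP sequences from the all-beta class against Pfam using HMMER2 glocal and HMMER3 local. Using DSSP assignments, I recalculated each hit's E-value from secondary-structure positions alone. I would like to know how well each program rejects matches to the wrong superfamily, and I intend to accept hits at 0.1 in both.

Calibrate the two cutoffs separately first. Once rescored, HMMER3's reported false hits tend to look more significant than HMMER2's, even though HMMER2 sheds its forced loop penalties, and 0.1 is too lenient for either.

List every model belonging to each superfamily and call other hits negatives. Sort each program's negatives by rescored E-value and cut where your target fraction passes. Anticipate a HMMER3 threshold some 100 to 1,000 times stricter. That estimate is provisional, so test on superfamilies you set aside, comparing sensitivity and false-hit counts there.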